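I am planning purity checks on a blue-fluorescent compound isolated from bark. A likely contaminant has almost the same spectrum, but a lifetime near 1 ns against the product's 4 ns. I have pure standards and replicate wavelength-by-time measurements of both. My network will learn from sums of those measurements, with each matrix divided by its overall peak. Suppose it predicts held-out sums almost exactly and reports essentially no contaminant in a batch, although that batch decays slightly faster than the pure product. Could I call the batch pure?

That result would not establish purity. The held-out score only shows that the network can interpret sums of your standards, and the faster decay deserves an explanation.

When spectra are similar and lifetimes differ, a network using one scale factor per matrix can reduce a real minor component to almost nothing. It is probably misled by relative intensities across wavelengths. This is known for aqueous mixtures rich in elastin, with FAD and riboflavin, on one spectrometer, so for your bark compound it is a possibility to investigate. Linear fitting of the full matrix would not settle it, since that can fail similarly.

Here is what I would do.

1. Correct backgrounds, keep the 10 ns following each peak, and bin to 100 ps and about 1 nm.
2. Divide the standards' matrices by concentration, then sum every replicate combination in fraction steps of 0.1.
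3. After summing, remove channels where your signal is weak and scale each remaining decay to 1. Apply the identical treatment to the batch. This is the main change, and it costs you spectral shape and some extra noise at low counts.
4. Train with both normalizations, each with and without the weak channels.
5. Score all four on three to five real blends, including one spiked near your purity limit and one that is mostly contaminant. Confirm the winner on a new blend. Retain whole-matrix scaling only if it recovers your working range.
6. Locate the batch's lifetime phasor between those of the standards. Divide each estimated intensity share by that standard's brightness per unit concentration, and renormalize. The answer is approximate but can expose a missed component.

Quenching could also shorten the decay, and channel scaling would not repair that. If every model fails, check solvent, background and interactions, then remeasure the standards.

Treat the batch as unresolved until a model that finds your known spike also finds the batch clean.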